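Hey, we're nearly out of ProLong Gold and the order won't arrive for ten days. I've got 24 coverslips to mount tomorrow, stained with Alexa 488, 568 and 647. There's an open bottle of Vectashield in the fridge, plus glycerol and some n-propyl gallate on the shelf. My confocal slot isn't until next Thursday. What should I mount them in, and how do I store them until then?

Use the glycerol and n-propyl gallate, which suits all three dyes. Vectashield can markedly dim Alexa 647.

- Mix 9 ml glycerol with 1 ml 10x PBS or 0.2 M Tris, pH 8. Stir in 100 µl of 20% n-propyl gallate in DMSO dropwise. Make it today so the bubbles clear.
- Postfix antibody stains in 4% formaldehyde for 10 minutes and wash, which helps them last in liquid mountant.
- Drain each coverslip, mount on 5 to 10 µl, blot the excess and seal completely with nail polish, since this won't set.
- Store flat and dark at 4°C, or at -20°C for longer than a week.

Check one slide before mounting the rest, and keep any samples you'll compare in the same mountant. On Thursday, let them reach room temperature before imaging.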